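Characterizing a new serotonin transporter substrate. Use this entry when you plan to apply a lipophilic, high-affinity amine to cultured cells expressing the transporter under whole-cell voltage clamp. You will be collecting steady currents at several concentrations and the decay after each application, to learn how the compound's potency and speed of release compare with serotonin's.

1. Test both substrates near saturation and tenfold higher, since results differ between labs. Such amines can give small currents and bell-shaped curves at pH 7.4.
2. If responses are distorted, compare external pH 5.5, which can restore saturation. Keep it only if it helps and preserves serotonin's response.
3. Always measure decay in blocker too, because rebinding can mimic slow release even in acid. With high internal potassium, switch each nearly saturating substrate directly into 100 µM cocaine within 100 ms.
4. Fit single exponentials. If blocker removes the tail, reject buffer decay as an off-rate.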